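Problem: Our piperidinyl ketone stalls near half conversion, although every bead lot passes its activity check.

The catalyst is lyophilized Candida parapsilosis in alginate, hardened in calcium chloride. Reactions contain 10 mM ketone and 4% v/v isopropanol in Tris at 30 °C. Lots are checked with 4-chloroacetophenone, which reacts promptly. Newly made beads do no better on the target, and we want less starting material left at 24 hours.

Change the hardening bath to zinc chloride. Remaking calcium beads leaves the gelling ion untested, and your activity check cannot expose its effect, since quick substrates plateau similarly with either metal. On difficult ketones, amines included, fresh zinc beads can deliver markedly more alcohol.

Divide one cell slurry between chilled baths of 2% w/v zinc chloride and 2% w/v calcium chloride, keeping the beads at 1.5–2 mm. Leave both for 12 hours. This sounds harsh, but the zinc advantage can survive the full cure. Rinse three times with 50 mM Tris, pH 7.5, then repeat your reaction with 0.3 g beads per mL. Assay the piperidinyl ketone at 2, 4, 8 and 24 hours and verify the product's enantiomeric excess. Keep the calcium control, because the benefit is known for few substrates and its mechanism is unproven.

The cost is working life. Expect zinc beads to lose most of their activity within about half a dozen uses. Favor them for one-off reactions, and keep calcium for prolonged recycling.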